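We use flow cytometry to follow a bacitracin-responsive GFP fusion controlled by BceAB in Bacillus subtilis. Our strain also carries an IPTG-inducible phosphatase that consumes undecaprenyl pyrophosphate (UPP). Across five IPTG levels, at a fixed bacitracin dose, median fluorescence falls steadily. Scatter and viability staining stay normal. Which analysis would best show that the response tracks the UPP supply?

You need to titrate bacitracin as well. More phosphatase can mean more nonspecific dampening, even in healthy cells, so your smooth trend is inconclusive. If cells sense a drug-UPP complex, changing UPP should change the dose they need.

Add a bcrC deletion, which should accumulate UPP and may give a clearer answer, along with its complemented strain. Run subinhibitory dose series from zero to the plateau, sampling at one early time that allows GFP to mature.

Compare the raw plateau medians, then rescale each strain's range to 0–100. Fit y = 100/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. Compare shared and separate EC50s by an extra sum-of-squares F test, counting cultures as replicates. Repeat with mersacidin and with a PsdAB reporter given nisin, and confirm any shift with bceAB under an independent promoter.

A shift confined to bacitracin, with curve shape preserved, supports UPP dependence. Uniform dimming with overlapping scaled curves indicates a general effect. Other groups have had mixed results, so verify this on your cytometer with independently built strains.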